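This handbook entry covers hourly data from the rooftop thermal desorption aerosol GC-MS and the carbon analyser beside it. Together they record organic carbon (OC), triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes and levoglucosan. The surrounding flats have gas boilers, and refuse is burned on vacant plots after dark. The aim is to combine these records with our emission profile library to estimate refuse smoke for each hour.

1. Put natural gas in the base chemical mass balance, C_i = Σ_j F_ij S_j, where C is marker concentration, F is marker per unit OC and S is source OC. Boilers add little OC, but any PAHs they emit will otherwise be credited to sources needing far more carbon to supply them.
2. Fit triphenylbenzene with PAHs and odd and even alkanes, then inspect the modified pseudo-inverse normalized matrix. At hourly resolution, as with filters, shared species can outweigh the tracer.
3. Calculate F_ij S_j/C_i before discarding any minor source, because its influence depends on its share of each marker.
4. Repeat the same hours with only gas removed, and compare all sources. Refuse OC may climb by around half while R² and χ² hardly move. Evidence for that size is limited, so measure it here.
5. Look for overpredicted triphenylbenzene, which suggests refuse is absorbing another source. A smaller unapportioned remainder does not justify dropping gas.
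6. Swap refuse and biomass profiles singly, since these also shift the answer, and report the range alongside the gas-inclusive estimate.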